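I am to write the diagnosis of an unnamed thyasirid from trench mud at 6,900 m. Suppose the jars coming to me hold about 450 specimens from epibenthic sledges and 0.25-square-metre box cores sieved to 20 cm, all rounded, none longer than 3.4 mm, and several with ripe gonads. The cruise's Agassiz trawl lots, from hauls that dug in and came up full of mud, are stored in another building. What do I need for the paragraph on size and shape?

If I dashed off "minute, rounded, to 3.4 mm", I could be describing only part-grown shells. With trench thyasirids, cores and sledges can collect hundreds of small specimens and miss the large ones. Small shells can be less angular, with a weaker lunule, posterior sulcus and commarginal undulations, so I might also choose the wrong genus or name a species twice. Having 450 cannot remove a bias they all share, and ripe bivalves can keep growing.

So my main job is sorting those trawl lots. A deep-digging trawl can recover the large shells of "Axinulus" roseus, though the evidence for its advantage is thin. Perhaps big animals burrow too deep for the other gear, or perhaps they are scattered and a long tow meets more of them.

I will compare the largest shells from each gear, opening the jars labelled as related species too. If bigger candidates appear, I will try prodissoconch characters or DNA to confirm that they are mine. Then I will measure a size series to 0.1 mm and describe its small and large shells separately. The methods must state the gear and the 20 cm sieved depth, and the size of ripe specimens belongs in a different sentence from the observed maximum.

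I must not assume that a large form exists. If confirmed larger individuals turn up, I revise the diagnosis. If deep, voluminous hauls from several sites give many specimens that also stop near 3.4 mm, "minute" is earned.

What if the trawl lots are unusable? Should my argument depend on full-grown size, I can ask for the next few cores to be sieved separately below 20 cm. Large animals there would justify doing that routinely, while none would leave rarity and patchiness open. I will not hold up the paper or request ship time, though. I will write, "Shell to 3.4 mm in the material examined; full-grown size and form remain unconfirmed."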